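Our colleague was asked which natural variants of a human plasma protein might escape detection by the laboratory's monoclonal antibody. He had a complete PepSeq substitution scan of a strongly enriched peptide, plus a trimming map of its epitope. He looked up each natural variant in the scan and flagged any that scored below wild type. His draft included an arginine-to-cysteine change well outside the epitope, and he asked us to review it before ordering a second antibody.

Adding a cysteine to a peptide that has none tends to reduce its PepSeq enrichment, even when the epitope is untouched. One should not assume that dimerisation would have boosted capture and that a loss must therefore signal serious damage. Other flanking replacements can raise or lower Z markedly, with no reliable ordering by amino acid. The draft thus risks turning ordinary assay behaviour into predicted detection failures.

He should first divide all flanking variant scores by the wild-type score. The median among cysteine variants estimates their shared penalty, which needs checking locally because it is documented for very few antibodies. The other ratios show the scatter due to context. If the flagged variant resembles cysteine variants elsewhere in the flanks, it gives no specific evidence of a lost contact.

He should then prioritise variants that abolish binding within the trimmed epitope, especially where at least 12 of 19 replacements give mean Z below 5. The purchase should wait until the leading candidates have been tested as proteins in the intended detection assay, since peptide enrichment may not carry over to folded material.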